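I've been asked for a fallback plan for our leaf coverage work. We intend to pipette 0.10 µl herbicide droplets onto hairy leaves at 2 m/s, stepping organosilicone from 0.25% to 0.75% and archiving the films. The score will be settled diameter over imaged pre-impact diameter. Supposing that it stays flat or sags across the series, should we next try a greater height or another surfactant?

Either move assumes that a flat ratio means a flat numerator. Yet I'd have two measured quantities, both free to vary along the series, and growth in the lower one can cancel or outrun growth in the upper. I know this from calcium imaging, where a dye's two signals can fade unequally and drag their ratio down, so that a healthy response looks weak.

Here the drift would run with concentration instead of time. The particular fact I need is that pipetted surfactant droplets can contain air bubbles, more often at the strong end, though the evidence is only qualitative. Those droplets look bigger while delivering no more liquid. The score can sag as wetted area climbs, and we might discard a surfactant that works.

The first fallback is therefore to reopen the films. I'll plot pre-impact diameter, bubble frequency and footprint area separately against concentration. A 0.10 µl droplet should be 0.576 mm across, and if ours are oversized without visible bubbles, I'll weigh a batch to check delivery. Then I'll rank the mixes by settled area at equal liquid volume, using the calculated 0.576 mm wherever a normalising diameter is needed.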